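Comparing disease genes with random genes is meant to reveal whether they occupy special positions in an interaction network. But disease genes concentrate in biological functions with unusual connections of their own, so the comparison usually exaggerates their distinctiveness.

Software for predicting protein partners can be flattered too. Proteins bind themselves far more often than they bind a random other protein, so a program favouring self-pairs scores well while discovering few partners. Both scores reward something besides the property claimed.

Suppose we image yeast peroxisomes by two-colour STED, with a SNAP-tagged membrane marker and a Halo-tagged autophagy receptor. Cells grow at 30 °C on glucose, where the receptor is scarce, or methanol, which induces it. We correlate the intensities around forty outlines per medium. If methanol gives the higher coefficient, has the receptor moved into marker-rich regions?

These groups also differ in a second quantity that feeds the score, and whichever has more of it gains unearned credit. Here abundance corresponds to gene function or the share of self-pairs. Sparse detection probably lets chance dominate the glucose profiles, lowering their correlation and mimicking recruitment on methanol.

Regrouping data helps with networks, but here the images need improving. A scarce receptor can be locatable by STED yet too patchy to correlate. Give STED and Halo, which labels more densely than SNAP, to the marker. Record the receptor as a GFP fusion confocally, piloting on glucose first. Sample both channels along the STED outline, compare similarly sized organelles, and report receptor intensity beside each coefficient, claiming co-distribution only at confocal resolution and treating values from dim or unresolved peroxisomes, common on glucose, as inconclusive.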